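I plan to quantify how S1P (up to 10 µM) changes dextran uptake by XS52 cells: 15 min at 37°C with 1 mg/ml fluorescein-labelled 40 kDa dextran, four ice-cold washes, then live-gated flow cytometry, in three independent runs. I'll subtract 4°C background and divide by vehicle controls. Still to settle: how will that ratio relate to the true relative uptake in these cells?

I'll start with the label, because fluorescein reports pH as well as quantity. Within 15 minutes some dextran will reach acidic endosomes and dim. Dimming that is equal in both arms cancels in the ratio, so S1P would have to change acidification or delivery to acidic compartments. A shift of a few tenths of a pH unit could alter the signal by roughly tens of percent, enough to confuse a small effect. However, the short pulse limits lysosomal delivery, chilling halts traffic and slows proton pumping, and I have no specific reason to expect such a shift with S1P. I regard it as a secondary uncertainty.

Next I consider the lipid and what carries it. S1P is usually delivered in methanol or on albumin, and a matched vehicle covers either. At 10 µM, particularly with carrier, it is unlikely to permeabilise many cells, and the live gate removes leaky ones. The dextran can bind mannose receptors as well as enter with fluid, but both routes are real dextran uptake. The cold washes remove free label and stop recycling, while the 4°C sample approximates what remains on the surface. None of these steps looks likely to create a sizeable difference between arms.

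I also wonder whether a long-cultured line responds as primary dendritic cells would. It may not, but that limits extrapolation and cannot bias a measurement about XS52 cells themselves.

I therefore expect the ratio to track true relative uptake reasonably closely, so that 0.6 means about 40% less dextran accumulated over 15 minutes. I would subtract each condition's own 4°C value before dividing, keep the samples cold and read them promptly. If the effect turns out small, rereading an aliquot after collapsing pH gradients with monensin would show whether quenching contributed.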